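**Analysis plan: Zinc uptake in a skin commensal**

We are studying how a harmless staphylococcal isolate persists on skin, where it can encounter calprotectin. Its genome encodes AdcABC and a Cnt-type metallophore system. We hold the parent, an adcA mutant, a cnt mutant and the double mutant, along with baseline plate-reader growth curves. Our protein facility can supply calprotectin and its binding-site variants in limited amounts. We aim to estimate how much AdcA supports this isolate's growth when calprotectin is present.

A mutant's growth under calprotectin reflects every metal the protein leaves available. One site binds zinc, while the other binds zinc, manganese and ferrous iron. Without the second site, the freed metals apparently impede zinc uptake by a broad-spectrum metallophore, which can create a need for AdcA that native protein does not impose. Our primary estimate will therefore come from wild-type calprotectin.

1. **Allocate protein.** The wild-type series will be completed first and will be the only series if supplies run short.
2. **Fix the medium.** We will start from 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added manganese and zinc, confirming that the isolate grows in it. We will avoid excess manganese, which could mimic loss of the second site.
3. **Set doses.** A pilot will locate concentrations spanning unaffected to strongly inhibited parent growth.
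4. **Calculate defects.** Using blank-subtracted optical densities, we will take R = OD(with protein)/OD(without) for each strain. We will report 1 − R(mutant)/R(parent) for each dose and protein, without pooling.
5. **Compare variants.** If supplies permit, both single-site proteins will be run at equal concentration to match nominal zinc capacity. A defect confined to the zinc-only form will implicate the freed metals and will not alter the primary estimate.
6. **Examine a null result.** If the adcA mutant matches the parent, we will test the cnt and double mutants. A double mutant weaker than either single mutant will indicate shared function.
7. **Probe interference.** Holding zinc and protein constant, we will titrate manganese and iron separately and look for a widening defect. These metals may also harm zinc-starved cells by other routes.

Support for this effect is limited and comes from Staphylococcus aureus, with no responsible metal identified. Steps 5 and 7 will help establish whether it extends to our isolate.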